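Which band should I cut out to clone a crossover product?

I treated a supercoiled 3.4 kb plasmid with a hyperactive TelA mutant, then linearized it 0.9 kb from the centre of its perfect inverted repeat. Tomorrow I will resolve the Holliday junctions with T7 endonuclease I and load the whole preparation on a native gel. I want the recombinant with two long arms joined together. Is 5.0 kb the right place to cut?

The size is right, but that band may be scarce. Expect mainly 2.5 and 0.9 kb. Even in mild digests, T7 endonuclease I reduces these junctions mostly to individual arms, as though it cut all four strands. Before committing your preparation, purify the junction and try a time course with less nuclease on aliquots, alongside an undigested control. Scale up only if 5.0 kb appears. Making the repeat's centre asymmetric is not a dependable fix. The evidence is qualitative and from one lab, and overdigestion remains possible, so the pilot is worthwhile.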